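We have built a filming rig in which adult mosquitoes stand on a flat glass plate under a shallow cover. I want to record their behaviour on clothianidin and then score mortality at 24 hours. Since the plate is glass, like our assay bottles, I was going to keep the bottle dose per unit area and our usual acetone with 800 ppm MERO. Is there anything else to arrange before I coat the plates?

Yes, the plates need their own calibration. Flat glass shares the weakness of glazed tiles, where insecticides requiring MERO can be around 10–200 times less effective than in bottles. Area scaling is a fair guide only for plain acetone recipes. Decide on MERO before dose, since it can shift clothianidin potency on tiles by tens of times. Begin near 2000 ppm, with adjuvant-only plates to check tolerance. Then run susceptible mosquitoes through fivefold dilutions covering 500 to about 0.006 mg/m². The cause is unknown and the evidence slim, so choose filming doses from your own repeated curves.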